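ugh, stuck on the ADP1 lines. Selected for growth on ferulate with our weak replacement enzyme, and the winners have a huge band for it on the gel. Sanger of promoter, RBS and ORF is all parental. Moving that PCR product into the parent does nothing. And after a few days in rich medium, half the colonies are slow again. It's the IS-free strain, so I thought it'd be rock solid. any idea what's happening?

Your winners have most likely amplified the gene as a tandem array. Extra copies give you lots of enzyme while every copy reads as parental, the PCR product transfers nothing new, and the array shrinks once ferulate selection is gone. ADP1 does this readily, and removing the IS elements doesn't prevent it, because the first duplication can form with little or no homology and RecA then expands or collapses it.

The quickest test is qPCR on genomic DNA, comparing your gene with a distant single-copy locus. Use ferulate-grown winners, the parent, and a few colonies that went slow. High copy number in the winners that falls in the slow colonies would pretty much settle it. Then sequence a couple of winners and look at read depth and new junctions, since a SNP list may show nothing. Grow the cells for those preps on ferulate too, or you may lose the evidence. Once you know the boundaries, outward-facing primers near the two ends give you an easy junction PCR for tracking each line.

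If copy number is flat, the next candidate is a mutation outside your PCR product that raises expression and is costly enough for revertants to take over in rich medium. The same genome data should reveal it, and you can test it by transforming that region into the parent, with a no-DNA control to count spontaneous winners.

For now, keep the lines on ferulate as the sole carbon source and freeze them straight from it. If you need a stable strain, rebuild a single copy with a stronger promoter or RBS. Knocking out recA would also stabilize the array, but costs you chromosomal transformation and some fitness. If you're after a better enzyme, keep passaging on ferulate and watch for copy number falling while growth stays fast, which often means a useful mutation has made the extra copies unnecessary. Transforming in an error-prone PCR library of the gene can speed that up.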